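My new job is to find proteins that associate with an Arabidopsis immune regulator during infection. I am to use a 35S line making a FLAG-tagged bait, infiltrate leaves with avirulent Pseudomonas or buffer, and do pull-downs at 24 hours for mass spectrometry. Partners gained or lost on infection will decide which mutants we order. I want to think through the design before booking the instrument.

My partner list depends on how much bait is present in each treatment. Less bait could make partners seem to leave, and more could make them seem to arrive. A blot of healthy plants won't settle this, because 35S output can sink, stay flat or grow within about a day of Pseudomonas infiltration. Labs have had mixed results and no one has explained why, so I have to find out for this line.

I also need to see the native regulator. If infection induces it, my line may have little excess over wild type, and untagged protein could compete for partners. Anti-FLAG would show none of that.

First, I'll run a pilot with the bait line and wild type, giving each bacteria or buffer, with no fewer than three plants per group at each time.

Second, I'll harvest the infiltrated leaves themselves at 15 hours and at the 24-hour pull-down time.

Third, I'll blot with an antibody against the regulator and normalise to a total protein stain. A parallel FLAG blot will follow the bait alone. If no suitable antibody exists, I'll add RT-qPCR of a region present in both copies, which will tell me about transcripts only.

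Fourth, I'll set the infected line beside infected wild type. I'll write that the regulator is overexpressed during infection only if the line is plainly higher.

Fifth, I'll compare bait between treatments. If it is steady, the uninfected level can stand for this strain, dose and timing. If it shifts, I'll report the infected level.

Finally, I'll save input from every real pull-down, include wild-type pull-downs for background under both treatments, and assess each partner relative to recovered bait.

I'll book the instrument once the pilot shows usable bait in infected leaves. Partners that vanish along with the bait will stay unresolved, and I'll order mutants for those that change reproducibly relative to it.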